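A test that can be passed at a fraction of full strength says little about how much strength remains.

Prostate cancer cells on an androgen receptor blocker form stress granules, clumps of RNA and protein, more slowly when that receptor is knocked down. Harsh chemical stress erases the difference, probably by overriding the receptor's contribution. Mild stress and early sampling reveal it.

Yeast can import proteins into compartments called peroxisomes normally despite a transport mutation, because the carrier is in large excess. Reduce the carrier and the mutant falters. In both cases, generous conditions let a defective system finish the job.

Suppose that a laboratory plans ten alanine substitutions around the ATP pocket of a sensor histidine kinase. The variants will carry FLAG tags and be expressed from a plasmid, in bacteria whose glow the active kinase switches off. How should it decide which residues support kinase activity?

Darkness, like granules or delivered cargo, is a finished job, and leftover activity can be enough to finish it. Judged by glow, badly impaired kinases can pass, and important residues would be dismissed. Lowering expression might help, as in yeast, but that remedy is untested here.

A residue can be called unimportant only after autophosphorylation is measured directly. Western blots and further replicates cannot substitute. Purify the normal-looking variants first, incubate equal amounts with [γ-32P]ATP, and compare their labelling rates with wild type's while labelling is still linear, at least three times. Report a slow variant that still darkens cells as "important, masked in vivo".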